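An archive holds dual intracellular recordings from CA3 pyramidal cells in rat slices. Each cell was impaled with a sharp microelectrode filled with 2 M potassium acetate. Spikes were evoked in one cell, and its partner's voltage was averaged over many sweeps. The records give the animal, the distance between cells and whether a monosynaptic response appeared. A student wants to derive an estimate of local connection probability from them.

Treat each tested direction as an observation that equals one if a response appears and zero otherwise. If detectable connections occur with probability p, the expected number among N directions is Np. With k connections observed, the estimate is therefore k/N.

This reasoning fails if making the recording silences synapses. If only a fraction s keeps transmitting, k/N estimates p × s instead. That is a concern in rat CA3 when whole-cell pipettes approach under positive pressure, since spilled ATP and GTP may suppress transmission beforehand. Such data need a comparison with nucleotide-free pipettes.

These cells, however, were impaled with sharp electrodes containing only potassium acetate. No nucleotides were brought into the tissue, so that source of loss is absent, and neither a solution comparison nor a correction is needed.

Use k/N directly. Count a pair twice only if both directions were tested. For a 95% interval, resample whole animals, recalculate k/N each time, and take the 2.5th and 97.5th percentiles. Report the result as the probability of a detectable connection in these slices at the sampled distances.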